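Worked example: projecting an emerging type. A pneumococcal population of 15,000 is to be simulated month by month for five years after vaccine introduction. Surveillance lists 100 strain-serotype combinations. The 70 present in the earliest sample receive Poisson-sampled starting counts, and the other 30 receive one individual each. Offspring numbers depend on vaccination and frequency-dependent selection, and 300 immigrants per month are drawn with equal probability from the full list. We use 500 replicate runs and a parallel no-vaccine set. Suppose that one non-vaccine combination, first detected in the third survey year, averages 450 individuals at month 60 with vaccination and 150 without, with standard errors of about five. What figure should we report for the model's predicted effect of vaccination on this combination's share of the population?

Your late-detected combination presumably starts as one individual, so I first considered whether chance extinction could dominate its average. A lone founder is easily lost, but 300 immigrants spread over 100 combinations supply about three copies a month, or 180 over the run. The chance of no arrival in a month is only about 5%, so any loss is quickly reversed and the founder hardly matters.

That supply could also make the combination rise without vaccination. Immigration replaces 2% of the population monthly, taking a neutral rare type to roughly 105 individuals by month 60, on its way to 150. Much of your no-vaccine count could therefore come from immigration. Both sets receive the same input, however, so the comparison already allows for it, although the effect's size remains conditional on that assumption.

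The shares are 450/15,000, or 3%, with vaccination and 150/15,000, or 1%, without. Report a predicted increase of 2 percentage points at month 60, a threefold share. The difference of 300 individuals has a standard error of about seven, giving a 95% Monte Carlo interval of roughly 1.9 to 2.1 points. That interval describes simulation precision and excludes uncertainty in the parameters.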